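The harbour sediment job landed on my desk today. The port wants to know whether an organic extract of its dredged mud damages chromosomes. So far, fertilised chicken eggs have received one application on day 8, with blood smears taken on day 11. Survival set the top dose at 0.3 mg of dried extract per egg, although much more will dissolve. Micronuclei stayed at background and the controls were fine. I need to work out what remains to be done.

The figure that bothers me is 0.3 mg/egg. Strong toxicity below 1 mg/egg with flat counts leaves two possibilities: the extract is inactive, or it kills young embryos before an effective dose is reached. Repeating day 8 would not separate them. Dosing on day 9 might, because tolerance can be some two to ten times greater by then.

First, I will run a fresh range-finder with a single application onto the inner shell membrane on day 9, reaching beyond 3 mg/egg if solubility permits. Everything hangs on this step, since the purpose of waiting is to get more extract in. My top dose will be set by solubility, the 100 mg/egg ceiling or the need for 40% viability, whichever comes first.

Second, I will set up at least three doses up to that limit, plus solvent and positive controls. Toxic doses get up to 18 eggs so that enough survive. I won't dose on days 8, 9 and 10, because a larger cumulative amount has not been shown to detect more.

Third, sampling stays on day 11. I need 1,000 erythrocytes from each of six viable eggs in every group.

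Fourth, each count x becomes √x + √(x+1) before averaging. On that scale, the solvent mean must be no higher than its historical mean plus two standard deviations. The positive control must reach its own historical mean minus two standard deviations.

Fifth, I will flag any mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test at P < 0.05. An increase must also lie beyond the historical range and be dose-dependent or reproducible.

The basis for this schedule is narrow, and I cannot assume that a mixture will gain tolerance. Comparing my two range-finders will tell me. The port will get both dose limits with my conclusion.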